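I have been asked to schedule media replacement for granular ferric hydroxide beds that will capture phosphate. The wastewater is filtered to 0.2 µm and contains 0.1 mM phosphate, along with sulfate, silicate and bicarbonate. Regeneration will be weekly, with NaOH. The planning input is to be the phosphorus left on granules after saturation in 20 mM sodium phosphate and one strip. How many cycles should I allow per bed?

Clogging by solids would ordinarily be my first concern, but the filtration removes them.

The schedule, though, treats a residue formed in a strong, single-solute bath as a constant of the material. How much of a solute becomes hard to remove can depend on its concentration during binding and on what else is competing for the surface.

Our bath is two hundred times stronger than the wastewater and lacks its other anions. I suspect it would overstate trapped phosphate and have us discard good media. That is only a suspicion for iron, and silicate could shorten bed life in its own way.

The case I know is iodate on hydrous zirconium oxide, where the portion surviving alkali is fixed neither as a fraction nor per gram. Concentrated, pure feed produces it, while more dilute feed with sulfate leaves very little, probably because sulfate blocks those sites. So I will hold off setting an interval. I will load fresh beds from the wastewater and from the bath, strip them identically, and compare phosphorus released, bound and left on the solid. Then I will continue the wastewater beds for several weekly cycles, keeping the first separate, and base replacement on their trend in capacity and residue.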